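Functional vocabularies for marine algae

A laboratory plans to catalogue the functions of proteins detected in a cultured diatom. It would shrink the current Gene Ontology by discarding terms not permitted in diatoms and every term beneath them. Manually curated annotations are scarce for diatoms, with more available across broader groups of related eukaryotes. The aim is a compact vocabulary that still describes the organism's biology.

A forbidden branch can contain a documented function. Pruning the April 2024 ontology for green plants, for example, deletes curated annotations of Arabidopsis root genes. That finding does not settle the matter for diatoms or other releases, but similar links would silently leave holes in this catalogue.

List the intended deletions with and without "regulates" links, then intersect them with curated annotations from a broader clade containing diatoms. An empty overlap with sparse records proves little. Use the sources to reassign, exempt or reject each match, and prune everything else on the list.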